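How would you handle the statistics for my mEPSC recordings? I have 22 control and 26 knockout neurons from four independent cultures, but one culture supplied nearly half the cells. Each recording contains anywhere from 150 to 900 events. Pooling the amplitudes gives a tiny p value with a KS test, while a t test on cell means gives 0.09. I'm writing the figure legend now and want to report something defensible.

I'd analyse the cell means with genotype and culture as factors, and report that result whichever side of 0.05 it falls. Drop the pooled KS p value, because it treats thousands of correlated events as independent and overweights the busiest cells.

In R, use lm(amplitude ~ genotype + culture), with one row per cell and log amplitudes if skewed. This handles unequal numbers, provided each culture contains both genotypes. Check that the effect is similar across cultures and when the large one is omitted. If it varies, or each genotype came from separate pups, use a mixed model that adds a random intercept for each pup or culture and genotype combination. A paired t test on the four pairs of culture means is a simpler alternative, though low in power.

Plot cells coloured by culture, with culture means overlaid. For cumulative distributions, average the per-cell curves so that each neuron counts equally.

The legend could read: "Points show mean mEPSC amplitude per neuron (22 control, 26 knockout; four independent cultures). Genotypes were compared using [model], accounting for culture (difference X pA, 95% CI Y to Z, p = P)." If the interval includes zero, describe the difference as unresolved, since it may also include a meaningful effect.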